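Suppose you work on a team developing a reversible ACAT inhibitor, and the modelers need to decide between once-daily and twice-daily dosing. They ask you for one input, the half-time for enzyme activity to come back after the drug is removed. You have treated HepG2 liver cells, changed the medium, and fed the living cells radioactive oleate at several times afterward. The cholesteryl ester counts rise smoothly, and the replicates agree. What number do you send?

Before you fit anything, think about what the cholesterol was doing while the enzyme was off. It kept arriving, and it accumulated right where ACAT sits. The first enzyme molecules to shed the drug are unusually well fed, so your curve reaches control early and can climb well past it. The modelers would conclude that the drug wears off sooner than it does. Dividing by total cholesterol won't help, because a local pool can swell while the total barely changes.

Here is the thing to remember. To measure the enzyme, dissolve its membrane and supply the cholesterol yourself, in excess.

Set up six-well plates in triplicate, and wash drug and vehicle wells alike. Harvest before the wash, then at 15, 30, 60, 90 and 120 minutes. Lyse each well in 75 µL of 2.5% CHAPS, 1 M KCl, 1 mM EDTA and 50 mM Tris with protease inhibitors, keeping a little to measure protein.

Now put 10 µL into 100 µL of mixed micelles, which contain 9.3 mM taurocholate, 11.1 mM phosphatidylcholine and 1.8 mM cholesterol. Vortex, and wait five minutes on ice. Every sample now faces the same substrate supply.

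Start the reaction with about 10 nmol radioactive oleoyl-CoA carried on albumin. Shake for exactly ten minutes at 37°C, then extract with 2:1 chloroform:methanol and 50 µg carrier cholesteryl oleate. Develop your TLC plate in 90:10:1 petroleum ether, diethyl ether and acetic acid, and count the ester. Subtract the blank dpm, then divide by dpm per pmol, by minutes, and by milligrams assayed. Express that against vehicle from the same harvest.

You must check linearity with time and protein. You must also see dose-dependent inhibition in unwashed cells. With K-604, inhibition survives the detergent and dilution, but your compound needs its own test. If activity overshoots, examine cholesterol saturation and enzyme levels. If it stays low, sample longer.

The number you send is the time taken to climb halfway from the inhibited level to vehicle.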